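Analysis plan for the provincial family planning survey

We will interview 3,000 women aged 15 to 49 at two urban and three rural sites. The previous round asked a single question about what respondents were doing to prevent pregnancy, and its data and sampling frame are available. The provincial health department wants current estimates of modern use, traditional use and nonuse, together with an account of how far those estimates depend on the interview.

Rationale. A single open question can miss substantial modern use. Naming each method can double reported implant and injectable use in some settings, so our prompts will cover long-acting methods as thoroughly as traditional ones.

Measurement. All questions will refer to the past month. After the open question, interviewers will describe and ask about every method not volunteered. No respondent will skip this sequence, whether she first reported use or denied it. Spontaneous and prompted responses will occupy separate fields.

Classification. Withdrawal and periodic abstinence are designated traditional in advance. All other listed methods, including lactational amenorrhea and emergency contraception, are designated modern.

Estimation. We will calculate weighted proportions reporting modern use only (M), traditional use only (T), both (C) and neither, before and after prompting. The modern gain will be ΔM + ΔC. The traditional gain will be reported as ΔT under most-effective-method coding and as ΔT + ΔC under any-use coding.

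Hypothesis. We predict that the modern gain, in percentage points, will exceed the traditional gain under most-effective-method coding. Under any-use coding, the gains may be comparable, because traditional use alongside a modern method then counts. Proportional gains will be labeled separately, as the lower traditional baseline tends to favor that group under any-use coding.

Checks. We will confirm that the decline in nonuse equals ΔM + ΔC + ΔT. A table of initial against final categories will distinguish newly identified users from women adding a method. Each method will be examined by site. Large implant or injectable increases will trigger a comparison of interviewers and a review of insertion or injection dates.

Limitations. Evidence from other groups is mixed, so the field team must first test the effect in urban and rural pilots. Gains may depend on our opening wording, and prompted responses may include overreporting. We will present both sets of estimates without extrapolating them nationally.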